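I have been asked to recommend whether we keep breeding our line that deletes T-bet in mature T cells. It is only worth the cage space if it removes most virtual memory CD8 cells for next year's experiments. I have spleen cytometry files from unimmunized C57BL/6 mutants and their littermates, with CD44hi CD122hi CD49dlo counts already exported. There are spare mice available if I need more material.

These counts cannot settle it. The gate includes Ly49+ regulatory CD8 cells, which apparently manage without T-bet and peak in midlife. Their persistence could make a nearly complete depletion look partial, even with age-matched controls.

I will stain new spleens with 14B11, measure each mouse's Ly49+ share of the gate, f, and base my recommendation on gate count × (1 − f). Since reports from different labs conflict, I will also check whether the surviving cells really express Ly49 and Helios, and whether dimmer CD122 has moved cells outside my gate.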